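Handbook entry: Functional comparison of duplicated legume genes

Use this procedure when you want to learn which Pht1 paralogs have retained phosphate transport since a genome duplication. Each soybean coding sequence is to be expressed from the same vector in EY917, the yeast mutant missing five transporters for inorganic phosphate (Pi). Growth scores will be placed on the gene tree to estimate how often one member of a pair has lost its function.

1. Test every paralog on Pi alone and on Pi plus 1 mM glycerol-3-phosphate (G3P). A protein can fail on the first yet outgrow the empty vector on the second, so Pi-only scoring could put false losses on the tree. Only eucalyptus EgPT8 is known to do this, by visual scoring, so check rather than assume it in soybean.
2. Add G3P-only plates, because they show whether an advantage needs Pi.
3. Starve cells of phosphate for 4 hours to lower their reserves, adjust to an OD600 of 0.5, and spot tenfold dilutions.
4. Include the empty vector and a known transporter on every plate. Only the latter should grow on Pi alone, which verifies the selection.
5. Incubate at 28°C and pH 5.8, comparing on days three and six so that growth times match.
6. Send paralogs with a Pi-dependent advantage for tracer uptake, since growth with G3P cannot prove Pi transport. Leave those with an equal advantage on G3P alone unresolved.
7. Enter "no detectable activity in yeast" only when controls work and the paralog shows no advantage with or without G3P.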